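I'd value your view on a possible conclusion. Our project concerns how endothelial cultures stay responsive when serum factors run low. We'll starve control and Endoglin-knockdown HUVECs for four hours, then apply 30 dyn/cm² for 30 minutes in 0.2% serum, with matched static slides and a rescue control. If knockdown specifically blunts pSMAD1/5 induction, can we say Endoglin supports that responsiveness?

You are removing a binding assistant while there is little to bind, which can enlarge its apparent role. That misleads when the result is carried over to well-supplied cells. For Endoglin, the early defect disappears in 20% serum, probably because BMP9/10 are plentiful, and knockdown even raises pSMAD1/5 there after a day. A claim about normal circulation would therefore need rich medium and both time points.

Your question, however, is about deprivation itself, so low serum is the condition you mean to describe. Run the experiment as written. With that result, conclude that Endoglin supports acute shear-induced SMAD1/5 signaling in serum-limited HUVECs.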